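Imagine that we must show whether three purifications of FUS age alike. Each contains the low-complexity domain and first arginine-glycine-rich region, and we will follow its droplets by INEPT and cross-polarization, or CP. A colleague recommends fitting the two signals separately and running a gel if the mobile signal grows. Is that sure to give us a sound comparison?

Yes, separate fits remove the error of forcing one signal to fall as the other rises. That error matters for this fragment. Solid is detectable within hours of packing and spinning, while INEPT gets sharper and larger over weeks, and can keep doing so with CP already level. Different labs have reached different results, which is why you should look for the rise in every batch.

Measure each at packing, two days and five weeks, with one set of parameters and an intensity reference. Weigh the rotors, integrate the peaks, and let CP start above zero. Expect about 10% session uncertainty in CP, and determine the figure for INEPT yourself.

The gel answers a narrower question. Running the final rotor contents beside frozen starting protein, on a gel that resolves peptides, can reveal cleavage. An intact band does not explain the rise. If you find fragments, a repeat with protease inhibitors and sterile handling is worth trying.

We will call the batches reproducible if their CP curves agree within error and their INEPT curves do too.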